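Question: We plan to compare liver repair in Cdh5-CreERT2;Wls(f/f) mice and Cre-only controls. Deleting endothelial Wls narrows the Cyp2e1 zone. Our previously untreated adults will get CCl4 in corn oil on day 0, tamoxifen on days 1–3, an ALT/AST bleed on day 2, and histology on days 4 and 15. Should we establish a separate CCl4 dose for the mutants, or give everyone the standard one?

Best answer: It's fair to ask whether an early sign guarantees a final effect, since a process can stop short. Drugged liver flukes, for example, can cease moving without dying. In mice that have already lost endothelial Wls, leftover Cyp2e1 suggests that CCl4 will be activated and kill cells, yet there may be no detectable injury to repair.

That protection depends on the liver having changed before exposure. Your tamoxifen starts a day later, so both groups meet CCl4 with normal zonation, in which it reliably causes pericentral necrosis.

Give everyone the standard dose. Separate doses would only confound the comparison. Keep your schedule, compare initial injury with the bleed and histology already planned, and then assess recovery.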